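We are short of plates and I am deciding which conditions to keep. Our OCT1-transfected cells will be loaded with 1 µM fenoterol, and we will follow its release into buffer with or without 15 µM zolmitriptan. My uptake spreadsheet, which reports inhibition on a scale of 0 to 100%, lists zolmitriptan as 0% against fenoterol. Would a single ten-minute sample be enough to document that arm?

Keep the full time course. Failure to inhibit uptake does not establish that release is unaffected. An added OCT1 substrate can slow efflux and about double the retained probe by two minutes, even far below its uptake Km, possibly by acting from inside.

First, find out whether your spreadsheet clipped a negative number. Recalculate 100 × [1 − (treated − empty vector)/(untreated − empty vector)] without bounds. A reproducibly negative value means zolmitriptan increases fenoterol accumulation. In that case, provisionally expect its retention curve to lie above buffer, and confirm the enhancement over roughly 0.3 to 50 µM of each drug.

Whatever that shows, load for an hour, wash twice, and collect cells from both arms at zero, 30 seconds, and 2, 5 and 10 minutes. Report zolmitriptan-to-buffer ratios and repeat in empty-vector cells. A lone late sample cannot show whether the gap opened almost immediately.

Doubling is only a possibility borrowed from another pair. These measurements will tell you whether yours shows retention, faster release or neither.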